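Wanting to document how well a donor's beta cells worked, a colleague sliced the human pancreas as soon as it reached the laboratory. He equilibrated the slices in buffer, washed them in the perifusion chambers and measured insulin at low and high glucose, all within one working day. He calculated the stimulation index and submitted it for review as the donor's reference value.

His value probably underestimates the donor. Although the freshest tissue seems the most faithful, sectioning briefly dulls its response to glucose, and routine washes appear insufficient for recovery. He should record this result as a same-day measurement. For a reference, he should keep slices in culture over a gas-permeable base for roughly 24 hours, then wash and perifuse as before, dividing each fraction's insulin by mean basal insulin. This timing has only modest support, so it is worth confirming with adjacent slices from one donor assayed on each day.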